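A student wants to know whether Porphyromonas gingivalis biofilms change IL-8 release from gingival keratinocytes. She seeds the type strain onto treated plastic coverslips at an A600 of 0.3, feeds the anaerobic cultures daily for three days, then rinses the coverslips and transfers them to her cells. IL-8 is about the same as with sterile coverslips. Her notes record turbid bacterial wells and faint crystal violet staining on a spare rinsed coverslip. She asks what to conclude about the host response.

**Question 1. Can she conclude that keratinocytes do not respond to the biofilm?**

No, because she may have transferred hardly any. Turbidity reflects suspended bacteria, whereas the faint stain shows how little survived rinsing. Her starting density is the first suspect. A generous inoculum helps this slow anaerobe get going in broth, but it can weaken or abolish a single-species biofilm on plastic. Adding still more cells could leave her with the same empty coverslips.

**Question 2. How should she prepare the next batch?**

The key change is to start at an A600 of 0.01, which establishes well even with daily feeding. She should pre-reduce brain heart infusion containing hemin and menadione for at least 48 hours. She then washes a 48-hour anaerobic culture once in PBS and resuspends it in that medium.

The volume of suspension needed is 0.01 times the final volume, divided by the suspension's A600. For 24 mL from a suspension reading 0.8, she uses 0.30 mL plus 23.7 mL of medium. She grows the coverslips anaerobically for 72 hours, renews roughly three-quarters of the medium daily, and gives one gentle PBS rinse before transfer.

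**Question 3. What should she verify before measuring IL-8 again?**

She needs to confirm attachment in her own hands, since the advantage of light seeding rests on limited observation, with no established size, threshold or cause. Using three independent cultures, she should compare 0.003, 0.01, 0.03, 0.1 and 0.3, choosing by crystal violet left after rinsing, minus a medium-only coverslip. Species-specific qPCR provides a second check, although it includes dead cells and extracellular DNA.

Bare plastic beneath turbid medium calls for a lower density first. Bare plastic beneath clear medium calls for checking viability and anaerobic conditions. A new strain, medium, surface or growth period requires a new comparison.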